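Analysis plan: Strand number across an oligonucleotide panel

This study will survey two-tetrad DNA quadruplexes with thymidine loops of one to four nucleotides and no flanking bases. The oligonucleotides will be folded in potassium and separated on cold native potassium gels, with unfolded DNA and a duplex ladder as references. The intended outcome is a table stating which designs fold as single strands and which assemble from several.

Bands clearly ahead of unfolded DNA will be entered as folded monomers. Bands level with it or just behind it will be entered as unassigned, because multimers and some monomer-forming DNAs share that region. Scoring them all as dimers would put monomer-formers in the wrong column.

Unassigned designs will go to imino NMR. Several peaks above 12.0 ppm, with immediate loss of all imino signals in D2O, will count as a monomer. Peaks mostly below 11.7 ppm, with several surviving overnight in D2O, will count as a multimer. Where only a small fraction survives, we will suspect a mixture and make separate tenfold dilutions of DNA and potassium in ordinary water. Peaks whose relative intensity rises will be attributed to the monomer.

We will also record heating and cooling curves at 295 nm and 0.2°C per minute, at the concentrations used to fold the gel samples, and treat hysteresis as evidence of multimers.

A design can be multimeric at 400 µM and monomeric at 8 µM. Every table entry will therefore state its method, DNA concentration and potassium concentration.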